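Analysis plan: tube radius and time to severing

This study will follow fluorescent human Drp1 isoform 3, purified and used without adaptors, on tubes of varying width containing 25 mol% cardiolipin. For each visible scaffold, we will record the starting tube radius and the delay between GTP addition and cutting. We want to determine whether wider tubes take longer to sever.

Movies will enter the analysis only if the fluorescent protein, tested without unlabeled Drp1, both binds membranes and shows lipid-stimulated GTPase activity. Bright scaffolds do not demonstrate activity, and a mixture could mask a faulty probe. Because laboratories obtain different results with these probes, the rule applies to every preparation.

1. We will make C-terminal mEGFP-tagged Drp1. Alexa 488 maleimide on native cysteines is excluded, since about one dye per monomer essentially eliminates lipid stimulation. GFP also impairs Drp1 at either terminus, sometimes by more than half.

2. After spinning out aggregates, we will assay the probe and wild type separately. Reactions will contain 1 µM protein and 1 mM GTP in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ at 37 °C. Each will run with and without 100 µM lipid, supplied as 100 nm liposomes of 25:75 cardiolipin:DOPC.

3. We will measure phosphate release with malachite green and report both rates and their ratio. The rate with lipid must clearly exceed the rate without it. High basal activity will not count as a pass.

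4. We will incubate the probe alone with the tubes for ten minutes, wash, and require that it remains bound.

5. Failure in either test will send us to N-terminal mEGFP or to BODIPY-FL iodoacetamide at about two dyes per monomer, under the same criteria. The dye would need a mock-labeled control. It raises basal activity, and severing with it remains to be demonstrated.

6. With a passing C-terminal fusion, we will combine 0.5 µM probe and 0.5 µM unlabeled Drp1 at 25 °C, assemble scaffolds with GMP-PNP, and add 1 mM GTP.

7. We will compare cutting with that of entirely unlabeled Drp1 at matched radii.

The primary result will be time to severing against radius for qualified preparations, with uncut scaffolds censored at the final frame.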